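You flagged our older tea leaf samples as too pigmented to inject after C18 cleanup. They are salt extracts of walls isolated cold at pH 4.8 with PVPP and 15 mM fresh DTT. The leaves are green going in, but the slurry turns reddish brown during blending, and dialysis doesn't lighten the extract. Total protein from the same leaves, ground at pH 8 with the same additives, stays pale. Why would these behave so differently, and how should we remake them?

Most likely, tea polyphenol oxidase is turning catechins into black tea pigments. It works well near pH 5, where DTT has little reactive thiolate. At pH 8, the enzyme slows and DTT works. The pigments bind protein, partly covalently, so start again from leaves and add TCEP, which stays active in acid.

1. Grind in liquid nitrogen and wash with 80% acetone at −20 °C until pale to remove catechins.
2. Blend in cold buffer already containing 5% PVPP, fresh 10 mM TCEP and 20 mM DTT. Readjust to pH 4.8 beforehand, as TCEP hydrochloride is acidic.
3. Keep both reductants in the early washes, and salt-extract once the washes are colorless.

TCEP is unproven in tea, so try one gram first, checking color, gel bands and protein yield. Light brown is acceptable. Acetone can increase cytoplasmic carryover.

If it still darkens, try fresh 20 mM ascorbate and 10 mM sodium metabisulfite (in a hood, as sulfur dioxide escapes), then 1 mM tropolone. For MS, phenol extraction can reduce residual color.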